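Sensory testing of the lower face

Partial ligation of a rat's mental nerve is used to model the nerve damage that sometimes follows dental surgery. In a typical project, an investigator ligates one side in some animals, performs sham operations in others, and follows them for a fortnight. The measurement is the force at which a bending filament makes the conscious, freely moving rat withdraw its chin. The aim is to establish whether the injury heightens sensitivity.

Begin by training the rat, for about 12 days, to stand upright and feed steadily from your fingertips. This uncovers the chin and stops the animal investigating the probe. Supply filaments spanning 1.6–40 g, because mean thresholds while eating lie near 16–32 g, above the customary 15 g paw maximum.

Take three preoperative readings per side, and judge later values against these and against shams. Simply subtracting one side from the other can mislead, since rising tolerance on the intact side resembles hypersensitivity opposite it. Such drift is sparsely documented, so graph each side over time to see which moved.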